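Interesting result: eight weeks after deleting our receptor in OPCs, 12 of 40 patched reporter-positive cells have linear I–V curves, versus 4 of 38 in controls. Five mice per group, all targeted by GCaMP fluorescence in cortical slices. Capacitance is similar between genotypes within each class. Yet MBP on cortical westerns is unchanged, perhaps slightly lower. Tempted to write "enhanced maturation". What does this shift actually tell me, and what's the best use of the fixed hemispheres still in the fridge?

The shift suggests that more of the cells you can see have left the OPC state, but I wouldn't write "enhanced maturation". It is also statistically borderline, so analyse it by mouse.

Linear currents appear before myelination, and GCaMP3 can dim as oligodendrocytes mature. If that is your variant, your linear cells are probably premyelinating, even at eight weeks; others need checking. Cells stalled partway could therefore produce this shift. That would fit your MBP, although bulk westerns could also miss a modest gain. Similar capacitance doesn't settle it.

I'd use the hemispheres for a blinded fate count:

1. Move them to PBS with azide if still in fixative, then cut matched 40 µm sections, three or four per mouse per panel.
2. Include anti-GFP throughout to recover recombined cells too dim to patch.
3. Co-stain for PDGFRα (OPCs), BCAS1 (newly differentiating cells) and ASPA (mature cells), reporting densities and fractions of GFP-positive cells.
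4. Score GFP-positive cells for MBP-positive sheaths, trying CNP if overfixation spoils the staining.

More mature, sheath-bearing cells would support enhanced maturation. More BCAS1 cells without a mature gain suggests stalling or death before myelination, which an EdU pulse-chase in the next cohort would help separate. Fewer OPCs alone suggests precursor depletion, while no difference points to patching selection or chance.

For now, write "a higher proportion of cells selected by live GCaMP fluorescence had linear I–V relationships, consistent with differentiating (putatively premyelinating) oligodendrocytes".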